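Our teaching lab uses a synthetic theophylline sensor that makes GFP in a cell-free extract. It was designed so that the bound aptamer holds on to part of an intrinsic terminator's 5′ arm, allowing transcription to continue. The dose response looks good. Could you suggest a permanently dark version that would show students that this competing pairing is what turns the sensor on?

Most people would invert every shared terminator pair at once. That can leave the sensor lit, because even four inversions next to the loop may spoil termination without changing pairing, GC content or the U-tract. The cutoff is poorly established, so find your own.

Swap partners in one pair, then two, then three and onward, from each edge of the shared region. Test each hairpin, including the original, with the aptamer and its competing strand removed. Choose the smallest mutant that stays dark with theophylline and whose lone hairpin stops transcription as well as the original.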